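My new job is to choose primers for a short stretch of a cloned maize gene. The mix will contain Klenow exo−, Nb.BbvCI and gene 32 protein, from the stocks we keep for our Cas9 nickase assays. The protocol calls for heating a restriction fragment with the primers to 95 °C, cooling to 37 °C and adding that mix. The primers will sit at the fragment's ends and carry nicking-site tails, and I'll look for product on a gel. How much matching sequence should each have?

The 95 °C step is what matters here. It separates the template strands, so each primer can reach its entire binding site as the tube cools. This is conventional strand displacement amplification of heat-denatured DNA.

The reagent list does remind me of the rule for our Cas9-triggered reactions. There, a primer binds a small exposed flap, and its 3′ overhang into the neighboring duplex must have its own predicted melting temperature (Tm) above 50 °C, or exponential amplification fails. My maize template will have no Cas9 on it and no flap, so there is no boundary at which to divide the binding sequence.

I'll therefore calculate Tm over all the target-matching bases, leaving out the 5′ tail because it has no partner in the first round. I want similar values for the two primers, comfortably above the incubation temperature, and about 20 matching bases is a reasonable first draft. After the routine checks for hairpins, dimers and internal Nb.BbvCI sites, I'll order the pair on those whole-sequence values.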